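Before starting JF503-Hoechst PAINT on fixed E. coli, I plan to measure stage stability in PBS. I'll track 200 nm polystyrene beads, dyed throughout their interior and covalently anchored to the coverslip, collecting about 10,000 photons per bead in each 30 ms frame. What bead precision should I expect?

Loose beads would be the usual concern, but yours are anchored. You are also counting photons in a default medium, and a dye's output can depend on the solution, probably through its immediate surroundings. That requires the liquid to reach the dye.

It does reach Hoechst PAINT probes. They need no switching buffer, yet are brighter in Tris with cysteamine than in PBS, with similar binding times. Your measurement, however, uses dye enclosed in solid plastic, out of the buffer's reach.

Run the stability test in PBS as planned. Divide the spot's standard deviation, perhaps 130 nm, by the square root of the photon count, which gives an ideal limit of 1.3 nm. Allowing for pixelation and background, expect roughly 2 nm per frame.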